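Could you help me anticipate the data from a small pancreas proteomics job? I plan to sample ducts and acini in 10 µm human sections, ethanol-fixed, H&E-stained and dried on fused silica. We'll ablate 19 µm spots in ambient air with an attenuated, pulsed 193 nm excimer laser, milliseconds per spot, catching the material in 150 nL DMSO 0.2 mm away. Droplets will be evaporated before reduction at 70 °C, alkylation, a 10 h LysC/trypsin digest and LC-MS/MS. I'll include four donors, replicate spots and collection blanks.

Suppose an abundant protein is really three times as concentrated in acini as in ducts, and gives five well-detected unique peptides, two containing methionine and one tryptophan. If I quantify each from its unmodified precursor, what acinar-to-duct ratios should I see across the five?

Each peptide is compared with itself across samples, so any fractional loss common to ducts and acini cancels. Light at 193 nm does make ozone, which can oxidise methionine and tryptophan, but to distort a ratio it would have to remove different fractions in the two compartments. Oxygen absorbs this wavelength weakly, and milliseconds of attenuated light in open air should generate very little. Both compartments also share that exposure and the much longer preparation, a likelier source of oxidation.

Expect all five ratios to be near 3:1 for equal amounts of sampled tissue. Absolute intensities will differ between peptides, but the methionine and tryptophan peptides should agree with the other two within ordinary replicate scatter.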